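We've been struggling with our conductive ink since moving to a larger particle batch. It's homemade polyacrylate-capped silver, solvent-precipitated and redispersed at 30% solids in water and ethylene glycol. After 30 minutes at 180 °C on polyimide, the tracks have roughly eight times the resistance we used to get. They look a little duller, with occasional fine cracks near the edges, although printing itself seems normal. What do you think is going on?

My best bet is that the larger batch was washed less effectively, leaving extra polyacrylate and sodium salts between the particles. A bigger pellet traps more mother liquor, and free polyacrylate readily precipitates with the silver. It won't burn off at 180 °C, so it blocks sintering, and your 30% solids also contains less silver than before.

Next comes a change in particle size or aggregation, caused by slower mixing or a longer workup. Aggregates pack poorly, which would also give dull, cracked tracks. The third possibility is thicker deposits drying too quickly, though occasional edge cracks are unlikely to explain an eightfold rise alone.

The quickest test is to give a small portion two more washes, redispersing fully each time, and reformulate it. Ultrafiltration at 30 to 100 kDa, well above your polymer's molecular weight, is better than precipitation if you have it. Wash until the filtrate conductivity levels off, keeping the pH around 8 so the particles stay dispersed. Cure it beside the untreated ink and any old ink, and measure track cross sections so you're comparing resistivity. If the old ink also fails, check the oven.

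If washing helps, add it to the process. TGA in air on thoroughly dried old and new solids gives you a target for organic content, though sodium salts stay in the residue and can pass for silver.

If it doesn't help, compare the batches by DLS or SEM. You can remove a coarse fraction with a brief, gentle spin, but if the whole distribution has shifted, return to the original reaction size and pool several batches. For lingering cracks, print thinner passes and dry at 80 °C for 10 to 15 minutes before ramping up.

To use the present ink meanwhile, try 230 to 250 °C for 30 minutes. Plain polyimide will tolerate that, and it should recover some of the conductivity.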